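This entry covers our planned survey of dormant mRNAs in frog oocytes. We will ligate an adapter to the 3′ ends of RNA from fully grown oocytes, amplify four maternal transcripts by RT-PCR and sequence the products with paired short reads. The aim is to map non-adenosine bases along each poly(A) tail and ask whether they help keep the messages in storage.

A hasty map could present a product of library preparation as a storage mark. This workflow probably inflates uridine at the start of sea anemone c-mos and cyclin tails, which makes it something to check for in frogs.

1. Locate each UTR end against the genome, so that encoded bases are not scored as tail.
2. At every position, divide the count of each non-A base by the number of tails reaching it, because tails differ in length.
3. Repeat the count on junction-spanning reads in existing ribodepleted RNA-seq from fully grown oocytes of the same species. This step matters most, since reanalyzed amplicons keep their original biases. A few dozen reads per transcript distinguish a few percent from nearly half.
4. Compare presence, position and frequency for each transcript, treating neither method as the true answer.

If the methods agree on a feature, take it forward into storage experiments. If junction reads are too scarce, prepare an independent library. If only the amplicons show the feature, record it as unresolved and leave it out of the storage model.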